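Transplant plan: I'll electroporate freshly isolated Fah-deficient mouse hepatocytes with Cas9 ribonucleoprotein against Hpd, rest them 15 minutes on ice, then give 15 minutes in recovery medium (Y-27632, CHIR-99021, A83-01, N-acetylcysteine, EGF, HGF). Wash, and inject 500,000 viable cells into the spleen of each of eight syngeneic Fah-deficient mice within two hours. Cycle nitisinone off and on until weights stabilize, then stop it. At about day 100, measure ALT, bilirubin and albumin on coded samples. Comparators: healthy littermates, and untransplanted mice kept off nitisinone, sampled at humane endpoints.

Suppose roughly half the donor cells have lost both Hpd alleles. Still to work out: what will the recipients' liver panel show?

Let's draw the pathway first. Hpd sits upstream of Fah, so a cell lacking both Hpd alleles stops making toxic fumarylacetoacetate, as though permanently on nitisinone. We inject about 250,000 such cells, and each withdrawal favours them over unedited donor and host cells.

Could electroporation leave them too damaged to work? It certainly kills some, but membrane injury is mostly acute, and we dose by viable cells after recovery. If roughly 5–10% engraft, we have 12,000–25,000 protected founders, needing about eleven or twelve doublings to replace most of the liver. That fits within 100 days, and losing another half costs just one extra doubling while nitisinone cycling buys time. Cas9 disappears within days, and persistently sick cells are outgrown. Failure would require a heritable defect in most founders, which is unlikely.

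So we expect recipients with stable weights off nitisinone to have bilirubin and albumin at or near healthy littermate values. ALT should be greatly improved, though possibly mildly raised by remaining unedited cells. Untransplanted mice should show high ALT and bilirubin with lower albumin at their endpoints. Blood tyrosine will stay high, because we have created the milder type III metabolic block, but that shouldn't spoil the liver panel.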